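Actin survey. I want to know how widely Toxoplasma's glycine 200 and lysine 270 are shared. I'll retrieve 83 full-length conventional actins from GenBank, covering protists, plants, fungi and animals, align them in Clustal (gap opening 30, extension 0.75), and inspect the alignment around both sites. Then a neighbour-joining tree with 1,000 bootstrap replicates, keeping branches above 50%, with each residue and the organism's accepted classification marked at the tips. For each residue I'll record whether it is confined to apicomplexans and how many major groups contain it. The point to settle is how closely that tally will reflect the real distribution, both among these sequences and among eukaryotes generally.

My first question is whether neighbour joining could distort the distribution. It can misplace deep branches, especially for fast-evolving protists, but I am reading residues from the alignment and groups from accepted classification. A different tree would rearrange the tips without changing either count. It would matter only if I inferred how often each residue arose.

Could I be reading the wrong column? Conventional actins are highly conserved and nearly uniform in length, so inspection against the flanking motifs should catch any slip, including numbering offsets at the N terminus.

Sampling is the real limit. Eighty-three GenBank sequences will miss many lineages and paralogues. One verified occurrence establishes presence in a group, whereas a single unsampled relative could overturn confinement to apicomplexans.

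I therefore expect the tally to be essentially exact for these sequences, whichever tree method I use. For eukaryotes generally, it is a useful broad picture and a minimum count of the groups containing each residue, rather than an estimate of frequency. I would report any restriction as "confined to apicomplexans among the sequences examined", and search chromerids, colpodellids, dinoflagellates and ciliates more thoroughly before claiming more.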